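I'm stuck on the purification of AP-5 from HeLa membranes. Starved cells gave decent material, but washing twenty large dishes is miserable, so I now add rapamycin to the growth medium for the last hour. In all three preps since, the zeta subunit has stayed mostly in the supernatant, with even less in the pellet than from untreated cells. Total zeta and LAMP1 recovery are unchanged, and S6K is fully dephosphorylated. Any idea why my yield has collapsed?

The switch to rapamycin is the likely cause, because it drives AP-5 off lysosomes within an hour. The AP-5/SPG11/SPG15 complex needs PI3P and the Rag GTPases to bind membranes. Starvation releases mTORC1 from lysosomes and recruits AP-5, whereas rapamycin can trap inhibited mTORC1 there. This may exclude even the basal AP-5 pool, explaining the drop below untreated levels, although that mechanism is unproven. S6K is dephosphorylated either way.

I'd drop the rapamycin, avoid Torin1 for the same reason, and simplify the starvation. Pour off the medium, rinse once with warm PBS from a dispenser, and add about 15 ml of EBSS per 15 cm dish for an hour, staggering batches of five. Alternatively, detach and pool the cells, wash them by centrifugation and starve them in one gently stirred flask, after piloting this at small scale.

First compare single untreated, rapamycin-treated, starved, and starved plus rapamycin dishes, blotting equivalent pellet and supernatant fractions for zeta. Starvation alone should restore your yield, while the combination tests whether the drug overrides it. Use pellet zeta to check future preps, since phospho-S6K cannot report recruitment.

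Harvest in cold buffer without amino acids and work quickly, as even brief refeeding can reset the Rags. If washing remains limiting, try inducible expression of GDP-locked RagC (S75L), which recruits the complex in fed cells, or purify from cytosol if you don't need the membrane-bound pool.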